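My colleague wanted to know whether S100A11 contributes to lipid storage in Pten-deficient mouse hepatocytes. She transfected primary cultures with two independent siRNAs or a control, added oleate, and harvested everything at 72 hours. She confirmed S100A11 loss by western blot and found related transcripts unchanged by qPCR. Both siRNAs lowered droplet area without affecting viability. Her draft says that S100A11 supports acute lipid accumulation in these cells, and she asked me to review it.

Her validation suits her claim. The extra concern with S100A11 arises when knockdown continues for weeks or months in mouse liver. There, S100A10 protein can decline despite normal mRNA, which may exaggerate a fibrosis benefit and conceal tumor protection. That evidence is limited, and labs report opposite effects of S100A10 loss on steatosis. Anyone doing such animal work should check by blotting their own livers, then add an S100A10-only group if the protein drops.

This experiment ended after three days in a dish, where S100A11 silencing is expected to leave S100A10 protein intact. The lipid measurements came from those same short cultures, and she is not using them to vouch for a long animal treatment. She therefore needs no S100A10 knockdown or restoration group.

I would proceed with the ordinary analysis. She should average droplet area per cell within each condition and hepatocyte isolation, treat isolations as the replicates, and compare each siRNA with its matched control. With effect sizes and confidence intervals added, her conclusion can stand as written.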